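Mirror gazing is used to induce brief detachment so that its consequences can be studied. A nature video seems a natural control, but watched alone in dim light it can also raise detachment, possibly through passive absorption. The measured effect of the mirror is correspondingly reduced.

Fly researchers silence neurons with tetanus toxin to learn which cells support a behaviour. The inactive toxin used for comparison can itself reduce larval pheromone attraction, perhaps by indirect toxicity, making the deficit look smaller. Both controls can push the outcome in the same direction as the treatment.

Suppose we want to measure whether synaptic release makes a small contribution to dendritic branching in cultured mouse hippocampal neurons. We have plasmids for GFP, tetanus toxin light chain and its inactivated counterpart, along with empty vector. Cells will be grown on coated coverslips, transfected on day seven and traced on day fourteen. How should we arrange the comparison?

The tempting choice is the closest imitation of the treatment, used alone. But whatever both preparations do would cancel. The inactivated chain could act as the video does, or as it does in larvae, and a small contribution would be missed.

This is a suspicion in mouse cells. In flies, sparse evidence shows that the inactivated version, IMPTNT-V, can slightly alter branching, possibly through residual activity. Replacing it, as one can the video, would sacrifice the control for protein expression, so keep it and add a baseline.

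From each culture, prepare GFP-only, GFP plus inactivated chain, and GFP plus active chain groups, equalising DNA with empty vector. Estimate all three pairwise differences, and accept the inactivated chain as neutral only if its confidence interval against GFP-only excludes a meaningful shift.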